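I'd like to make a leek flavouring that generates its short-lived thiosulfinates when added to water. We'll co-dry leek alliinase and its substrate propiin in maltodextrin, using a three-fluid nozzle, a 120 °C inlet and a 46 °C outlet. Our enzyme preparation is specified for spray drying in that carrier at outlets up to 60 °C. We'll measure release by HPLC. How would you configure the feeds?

You can put aside the usual fear of overheating, since 46 °C is comfortably within your preparation's specification.

The harder task is keeping reaction partners of very different sizes apart in a shared droplet. The larger tends to be stranded at the drying surface, while the smaller slips towards the moist interior. Starting each where it tends to end up should reduce their time together.

Put your enzyme in the middle, and incoming propiin may be spent before the powder forms, weakening the flavour. That probably explains why garlic alliinase yields over 20% less allicin from the inner channel, though for leek it remains a prediction.

Begin with propiin inside and alliinase outside, each in 3% maltodextrin at 2.5 mL/min. Try propiin at 1–4% of carrier mass and a tenth as much enzyme, adjusted for activity. Because the leek enzyme might suffer at the surface, dry one batch the other way round too. Keep both dry, assay them alongside a matched blend of separately dried powders, and use the arrangement that comes nearest the blend.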